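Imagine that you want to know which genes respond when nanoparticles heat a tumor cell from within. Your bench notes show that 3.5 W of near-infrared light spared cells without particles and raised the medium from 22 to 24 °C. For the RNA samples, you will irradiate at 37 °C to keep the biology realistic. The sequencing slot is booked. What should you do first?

First, find your power again, or you may end up sequencing laser injury. You are thinking that 39 °C sounds harmless, but that bulk estimate can promise safety while cells die. Starting warm can divide the tolerable power by three to five, so presume 3.5 W is damaging. The evidence is slim, which is why you check your own cells. Irradiate them without particles at 37 °C, climbing from 0.35 W in small steps. Compare survival tomorrow against warm, unexposed controls, and collect RNA only at a power below where losses begin.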